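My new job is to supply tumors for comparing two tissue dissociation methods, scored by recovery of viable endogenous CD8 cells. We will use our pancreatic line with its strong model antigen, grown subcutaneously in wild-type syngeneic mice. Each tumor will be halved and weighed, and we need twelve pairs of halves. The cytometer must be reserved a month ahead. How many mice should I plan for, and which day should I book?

Both answers assume that a graft survives in a host primed by its arrival. Where the host responds quickly, some grafts vanish and others lag, so neither numbers nor timing can be read off the injection list.

Here the CD8 cells I want to extract could cost me several of my twelve pairs, and a heavier inoculum might still be rejected. Removing them sounds self-defeating, but in this model a short absence still leads to a rich infiltrate with exhaustion markers, probably because the tumor goes on supplying antigen as the antibody fades.

I'll give each mouse 2.5–5 million cells and one intraperitoneal dose of 200 µg anti-CD8 on day 0. That can yield a tumor in every animal, though the evidence is narrow, so I'll plan for fourteen mice and 2.8 mg plus excess. I'll verify depletion in blood on day three and follow recovery weekly, using a staining antibody that the depleting one doesn't block. I'll book day 21, with a backup slot a week later, humane endpoints permitting.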